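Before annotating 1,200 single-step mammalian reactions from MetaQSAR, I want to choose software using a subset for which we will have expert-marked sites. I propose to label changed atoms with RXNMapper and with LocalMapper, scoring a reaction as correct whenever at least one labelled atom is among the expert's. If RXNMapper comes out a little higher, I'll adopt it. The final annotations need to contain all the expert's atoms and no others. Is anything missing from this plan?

Your phrase "at least one labelled atom" is the detail that matters. It gives full credit to a label containing the right atom alongside several wrong ones. On MetaQSAR, that scoring puts RXNMapper slightly ahead. Demanding identical sets reverses the order: RXNMapper agrees in about half of reactions, while LocalMapper and maximum common substructure (MCS) alignment agree in two thirds.

Tabulate identical sets, partial overlaps and neighbour-only hits in separate columns, and choose on the first.

You will gain more from chemical rules than from changing mappers. AutoSOM applies them after MCS and surpasses 90% exact agreement on MetaQSAR, the database that inspired them. It standardises charges and tautomers, separates additions, eliminations and complex changes, and picks the site appropriate to each. For example, it takes the atom receiving sulfur in glutathione conjugation and the carbonyl carbon in ester hydrolysis, then adds symmetry-equivalent atoms.

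Annotate all 1,200 with AutoSOM, and give your expert's time to the complex changes, of which around a fifth will need correcting.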